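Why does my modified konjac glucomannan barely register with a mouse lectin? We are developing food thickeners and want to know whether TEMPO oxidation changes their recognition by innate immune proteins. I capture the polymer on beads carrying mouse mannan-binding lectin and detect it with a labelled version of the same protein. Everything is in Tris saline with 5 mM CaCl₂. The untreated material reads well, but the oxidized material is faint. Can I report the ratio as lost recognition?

A faint reading like this can arise from two overlapping causes. Oxidation may alter the sugars a lectin recognizes, and the new carboxylates may make binding more dependent on the buffer. For human mannan-binding lectin and oxidized mannan, 5 mM calcium can overstate the loss, with 30 mM and above bringing back part of the signal. Evidence is limited to that pairing, and some related lectins seem largely indifferent to oxidation, so test yours directly.

Prepare three versions of 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, containing 5, 30 and 100 mM CaCl₂. Do this even though your carboxylates are far too dilute to exhaust the calcium, because effects close to the chain need no bulk depletion. Beads must stay at their assigned level from capture through washing to detection.

In each version, run twofold dilutions of both thickeners, starting at 100 ng/mL and adjusting the range until both have unsaturated points. Give each version its own blank, and check that binding disappears when EDTA exceeds calcium.

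After subtracting blanks, find the concentrations that produce the same unsaturated signal. Divide the oxidized concentration by the untreated one to get R. If R shrinks with added calcium while the untreated curve holds still, your buffer contributed to the gap. Base your conclusion on the lowest level where R stops changing, extending the series if needed, and publish all levels. What remains there is the loss calcium cannot undo.

To probe the cause, compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. Their ionic strengths match, so similar recovery points to charge screening.

Before invoking chain breakage, measure molar mass by size-exclusion chromatography with light scattering. Several oxidation levels will also help. Remember that the readout reflects both capture and detection rather than per-residue affinity, and add a condition near 1.2 mM free calcium for physiological claims.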